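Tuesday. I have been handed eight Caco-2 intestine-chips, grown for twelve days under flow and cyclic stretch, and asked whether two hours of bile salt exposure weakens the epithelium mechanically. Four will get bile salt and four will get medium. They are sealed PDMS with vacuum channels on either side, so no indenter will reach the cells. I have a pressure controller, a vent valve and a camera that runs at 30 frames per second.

My first thought is to see whether treated chips stretch farther. But PDMS supplies nearly all the stiffness, so I could lose the whole epithelium and see no change. Recovery speed is more promising. Thick tissue can lengthen it by something like half, apparently through damping, although generic monolayer properties would suggest a few percent. I need to measure it directly.

First I'll step through several pressures and check that steady strain is linear, as the standard linear solid model requires. My controller sets load, so the quantity to extract is the retardation time, τ_c. Relaxation time would require fixed strain.

Before dosing, I'll hold each chip at about 10% until it settles, open the vent abruptly, and film for at least five seconds. Several releases will give me the scatter. The membrane moves vertically too, so I must watch the focus.

I'll convert width to strain, drop any instantaneous jump, fit ε(t) = ε_rest + A·exp(−t/τ_c), and look for patterns in the residuals. Then I'll dose and repeat every twenty minutes. The medium-only chips get the same schedule and should stay flat for both hours.

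At the end I'll image junctions by a live method, trypsinize for about an hour, confirm that the cells are gone, and measure every chip again. This baseline matters most, because it contains both the PDMS response and the venting lag. Nobody touches the tubing until it's done.

I'll report each τ_c against its own baseline, judging changes against variation between releases and between chips. A slide toward baseline alongside deteriorating junctions would indicate damage. It describes the whole assembly, so I won't quote a tissue Young's modulus.

Other groups have had uneven results, so I'll take one control through stripping first. If its τ_c doesn't drop, I'll examine tissue maturity and vent speed before committing the rest.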